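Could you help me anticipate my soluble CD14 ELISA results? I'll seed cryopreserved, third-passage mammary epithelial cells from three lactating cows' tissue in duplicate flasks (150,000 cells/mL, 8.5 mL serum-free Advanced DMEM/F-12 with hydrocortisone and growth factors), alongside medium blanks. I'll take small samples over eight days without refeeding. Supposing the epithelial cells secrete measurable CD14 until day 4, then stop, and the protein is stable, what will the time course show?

Because you aren't refeeding, each sample measures the CD14 accumulated since seeding. Secretion shows up in the slope, and a stable protein stays in the medium after secretion ends. Removing small, well-mixed samples doesn't itself change the concentration.

Soluble CD14 ELISAs are generally built for serum, plasma or milk, and rely on species recognition, sufficient analyte and a matrix that behaves like the standards. Your premise of measurable secretion covers the first two. Advanced DMEM/F-12 does contain bovine albumin despite being serum-free, so it could contribute trace CD14 or background. That would have to rival the secreted amount to obscure the rise, and it should be a constant offset that your medium blanks reveal.

Leukocytes carried over from the tissue could also release CD14, particularly macrophages. To change the curve, though, they would have to keep supplying an appreciable fraction of the output of roughly 1.3 million seeded cells. Neutrophils die quickly, nonadherent cells are washed away, and macrophages divide little and detach poorly. After three passages and cryopreservation, a meaningful contribution is unlikely.

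You should see CD14 rise above the medium blank through day 4, then hold at about that concentration through day 8. The rise may steepen as the cells attach and multiply, and the plateau height will probably differ among the three cows. The flat portion means that secretion has stopped, even though the readings remain high.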